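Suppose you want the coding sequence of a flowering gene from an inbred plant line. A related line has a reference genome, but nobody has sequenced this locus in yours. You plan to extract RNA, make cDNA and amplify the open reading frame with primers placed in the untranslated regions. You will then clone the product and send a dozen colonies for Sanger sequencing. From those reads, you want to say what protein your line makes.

The usual approach is to align the clones, accept the majority and dismiss the rest as errors. Its flaw is that your forward primer helps decide that majority. At PEP1 in the inbred Arabis alpina accession Dor, two copies of exon 1 splice onto the same downstream exons, and switching the 5′ UTR primer reverses which coding sequence dominates the clones. One primer mostly gives you a minor transcript. Picking more colonies just samples the same skewed reaction.

We don't know that your gene behaves this way, but an extra PCR is cheap, so make it routine for an unsequenced locus.

Set up two separate reactions with the same cDNA and the same reverse primer. Change only the forward primer. A good first choice for the second one lies just upstream of the start codon, where alternative transcripts are likely to share a site. Sequence both products directly, reading backwards from a shared exon so that you cover the first codons. Now compare the traces. That comparison is what a single reaction could never give you.

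If you see different bases or mixed peaks, clone both products and keep two tallies. Splice variants can mix peaks too, so look at where the clones differ. Keep the rare ones, especially any with a distinctive UTR. How many should you pick? For a 95% chance of catching a form at fraction p, you need ln(0.05)/ln(1 − p), rounded up, which is 29 clones for a form at 10%.

Then trace each form to its source, for instance by sequencing the genomic locus with about 10 kb upstream. If you need their shares, you can try 5′ RACE from a shared exon, one tissue at a time.

So, if the traces are clean and agree, take that as your working sequence. If they disagree, find the genomic copies before you choose.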